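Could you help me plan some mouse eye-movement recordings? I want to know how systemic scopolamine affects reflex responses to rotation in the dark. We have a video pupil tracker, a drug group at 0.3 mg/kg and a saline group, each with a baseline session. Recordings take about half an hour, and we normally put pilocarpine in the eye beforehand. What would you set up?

Plan on two eye preparations: your pilocarpine plus brimonidine 0.2%/timolol 0.5%. Scopolamine occupies pilocarpine's target on the iris sphincter, so that drop alone reportedly leaves pupils too dilated for tracking, and other muscarinic drops share the weakness. Brimonidine helps from the other side, easing the adrenergic drive that pulls the pupil open. Treat both groups identically, baselines included, so that only the injection differs. The best dose is not established, so find the lowest that keeps a scopolamine-treated mouse trackable for your full half hour of darkness, and watch for sedation.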